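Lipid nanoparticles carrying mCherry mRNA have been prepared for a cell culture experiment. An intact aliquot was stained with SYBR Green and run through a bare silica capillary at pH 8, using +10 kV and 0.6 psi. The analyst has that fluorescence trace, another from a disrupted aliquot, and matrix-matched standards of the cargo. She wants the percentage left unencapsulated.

Each species reaches the detector at a time set by pressure flow, electroosmotic flow and its own migration. Peak area therefore measures free cargo only when stained particles arrive at another time. Plasmid fails that condition under normal polarity, which is why it needs suppressed electroosmotic flow and about −10 kV with 0.6 psi.

This cargo is mRNA, which resolves under the settings already used, so the usual analysis follows. Integrate the free mRNA peak in both traces, convert with the standards, and correct for dilution. Percent free equals 100 × free concentration / total concentration after disruption.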